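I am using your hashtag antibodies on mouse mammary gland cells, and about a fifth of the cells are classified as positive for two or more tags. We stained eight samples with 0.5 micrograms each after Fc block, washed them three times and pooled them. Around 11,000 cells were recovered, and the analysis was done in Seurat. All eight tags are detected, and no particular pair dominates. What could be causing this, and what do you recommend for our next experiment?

The most likely explanation is a mixture of ordinary doublets and background signal being called positive. At 11,000 recovered cells, expect about 8% cross-sample doublets on standard 10x Next GEM, or roughly half that on GEM-X, so 20% is high. With no dominant pair, a single contaminated tag is unlikely.

These are the causes to check, in order:

1. Background may be crossing the Seurat threshold. Plot each cell's highest tag count against its second highest. If most multiplets have one strong tag, a weak second tag and normal RNA content, they are probably singlets. Try raising positive.quantile in HTODemux from 0.99 to 0.999 while watching the negatives, or compare with deMULTIplex2, checking that doublets land near the expected rate. This may rescue your current data. Deep tag sequencing can make HTODemux overcall doublets with lipid tags, and possibly with antibodies. If you have thousands of tag counts per cell, downsample to a few hundred and see whether the excess disappears.

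2. Cells may be clumping after pooling, which is common with mammary epithelium. Look for two strong tags, higher RNA counts and mixed lineage markers, and cross-check with scDblFinder. A brief trypsin step followed by dispase and DNase I helps, but confirm that the hashtag targets survive your digestion.

3. Dead cells and debris may be carrying antibody between samples. These events typically show several tags, few genes and high mitochondrial content. Filter them out before demultiplexing, and remove dead cells next time.

For the next experiment, we recommend the following:

1. Titrate the antibody at 0.1, 0.25 and 0.5 micrograms per million cells in 100 microliters, and use the lowest amount that separates well. Check both epithelial and immune cells, as their staining can differ.

2. Spin the antibodies at 14,000 g for 10 minutes at 4°C and pipette from the top to avoid aggregates.

3. Keep your Fc block and three washes, using about 3 mL each and changing tubes for the last.

4. Aim for over 85% viability, pool on ice just before loading, and filter at 40 microns.

If the rate remains high, sort live single cells after staining and split the pool across two lanes.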